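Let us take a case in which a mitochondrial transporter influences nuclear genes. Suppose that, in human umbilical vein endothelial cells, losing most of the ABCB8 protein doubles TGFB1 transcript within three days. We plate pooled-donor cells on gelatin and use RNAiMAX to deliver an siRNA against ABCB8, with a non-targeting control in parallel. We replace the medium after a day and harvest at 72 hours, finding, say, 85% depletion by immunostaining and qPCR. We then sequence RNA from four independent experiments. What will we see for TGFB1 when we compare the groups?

From the cell's perspective, the first day brings lipid complexes, endosomal uptake and some membrane stress. Fresh medium then allows two days of recovery, during which the cell spreads, divides and becomes more crowded. Both stress and density can influence TGFB1, but control cells undergo the same handling. Only a marked difference in survival or confluence would rival a twofold response, and nothing described suggests one.

Meanwhile, ABCB8 messenger RNA falls within roughly a day, and existing protein disappears more slowly through turnover and division. The cell therefore spends less than 72 hours short of the transporter. A very stable protein could leave it functionally normal at harvest, but immunostaining shows that most protein has gone. Silencing ordinarily persists through this interval, so the cell should still be depleted when lysed. A slight lag might trim the response without removing it.

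The guide strand also encounters partly matching transcripts, an effect that the non-targeting control cannot reproduce. To overturn the prediction, it would have to repress TGFB1 or alter its regulators enough to cancel a doubling. Most seed-mediated changes are modest, and there is no particular reason to expect one of that size on this gene. A second siRNA or rescue would strengthen causal attribution, but the expected direction stays the same.

TGFB1 should therefore be about twice as abundant in ABCB8-depleted cells as in controls, a log2 fold change near +1, alongside strongly reduced ABCB8 reads. This describes the transcript and does not by itself establish more active TGF-β1 protein.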